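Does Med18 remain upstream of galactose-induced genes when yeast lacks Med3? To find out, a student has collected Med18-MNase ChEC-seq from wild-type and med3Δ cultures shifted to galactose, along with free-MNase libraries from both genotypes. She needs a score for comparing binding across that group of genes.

Signal roughly equals enzyme activity × accessibility × binding enhancement. Mutation can change free MNase's expression and cutting independently of the fusion's, so dividing by it can invent differences despite depth scaling.

Within one library, open but unbound transcription end sites share the activity term, so dividing by them cancels it. When enzyme levels or control tracks differ, compute each gene's E = log2(signal 500 bp upstream of the start / signal in 500 bp centered on the end), then subtract wild-type E from mutant E. Score free MNase separately, expecting low, unchanged E.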